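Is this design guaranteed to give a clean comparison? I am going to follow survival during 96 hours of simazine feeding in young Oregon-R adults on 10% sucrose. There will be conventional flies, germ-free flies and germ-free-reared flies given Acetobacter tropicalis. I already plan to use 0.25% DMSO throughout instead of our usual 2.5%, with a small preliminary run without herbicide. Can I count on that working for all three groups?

It is the right design, but 0.25% isn't guaranteed harmless. You are avoiding a definite problem: in this kind of assay, 2.5% DMSO kills germ-free flies at a significant rate while sparing conventional ones, which would exaggerate the herbicide's toxicity in one group.

Don't assume the recolonized flies are protected. Over 30 days on solid food containing 0.25% DMSO, germ-free-reared flies given a heavy inoculum of A. tropicalis survive worse than those left germ-free. An interaction with the solvent is only one possibility, as the bacterial load might shorten life by itself.

Make your preliminary run cover all three groups at 0%, 0.25% and 2.5%, using three vials per combination and all 96 hours on sucrose. Each group should survive well without solvent. If any does worse at 0.25%, reduce the level for everyone and recheck. Otherwise, go ahead with 400× stocks, retain both vehicle and solvent-free vials for every group, and judge simazine against the vehicle vials of the same microbial condition.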